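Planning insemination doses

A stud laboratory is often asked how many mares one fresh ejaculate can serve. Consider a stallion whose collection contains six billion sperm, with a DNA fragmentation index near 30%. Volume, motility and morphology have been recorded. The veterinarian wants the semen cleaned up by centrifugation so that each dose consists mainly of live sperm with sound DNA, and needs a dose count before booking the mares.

Dead and fragmented stallion sperm mostly sink through 30% iodixanol (1.163 g/ml) but float on 40%, so counting everything above 40% overstates the usable supply. Suspend extended semen in 30% iodixanol, sandwich it between 40% and 20%, and centrifuge for 20 minutes at 1,000 × g. Harvest only the 20%/30% interface. The dose count equals harvested volume times concentration, divided by sperm per dose. With heavy fragmentation, expect to keep roughly a fifth, which may require low-dose deep intrauterine insemination. Fertility and whole-ejaculate processing remain untested, so measure yield and fragmentation on a portion before booking.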